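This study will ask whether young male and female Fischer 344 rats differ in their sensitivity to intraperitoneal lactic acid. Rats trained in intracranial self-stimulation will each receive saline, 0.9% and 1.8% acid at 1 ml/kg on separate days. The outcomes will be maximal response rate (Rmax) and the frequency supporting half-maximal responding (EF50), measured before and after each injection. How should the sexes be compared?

Both sexes will receive identical concentrations and be compared directly.

A shared concentration causes trouble when acid is meant to create a deficit for an analgesic to reverse. In this strain, 1.8% lowers Rmax in females but not males, which can leave a drug nothing to restore in males. Here, however, sensitivity to acid is itself the question. Adjusting concentrations until the sexes responded alike would erase the answer. Results on this sex difference vary between labs, and the planned comparison will check it in our colony.

We will express each measure as a percentage of its pre-injection value, and confirm that each rat has regained its original baseline before the next injection. The series will stop at 1.8%, well below the 5.4% that may depress females for weeks.

Rmax and EF50 will be analyzed separately, because acid can affect them differently. Each mixed model will include sex, concentration and their interaction, with rat as a random effect. We will report the interaction contrasts, with confidence intervals, as our estimates of the sex difference in behavioral sensitivity.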